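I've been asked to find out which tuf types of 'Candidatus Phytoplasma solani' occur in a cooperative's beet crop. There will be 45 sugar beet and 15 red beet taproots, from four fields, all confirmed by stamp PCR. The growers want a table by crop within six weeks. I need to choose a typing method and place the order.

Every sample is a known positive, and each is owed a name. Any single typing test can fall short of that in two ways, by giving no signal or by giving different types the same one. The table then looks tidy while describing only part of the collection.

With the customary nested PCR and HpaII, I could lose nearly half the sugar beets and possibly the whole red beet column, though the evidence for red beet is slight. Why they fail is unexplained. I would also record tuf-d as tuf-b.

So I'll order two primer systems and two enzymes. Tuf1f/Tuf1r and fTufAy/rTufAy go first. Any extract without a good 940 bp band goes straight to fusAF1/tufBR1 and then semi-nested fusAF2/tufBR1, which should recover most. Each product gets one digest with HpaII at 37°C and another with TaiI at 65°C to pick out tuf-d, alongside references from the same primers.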